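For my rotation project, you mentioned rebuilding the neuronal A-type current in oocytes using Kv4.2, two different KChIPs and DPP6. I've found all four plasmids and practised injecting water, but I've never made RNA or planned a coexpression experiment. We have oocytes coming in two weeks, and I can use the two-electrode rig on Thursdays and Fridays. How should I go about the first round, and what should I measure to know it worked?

Start by making the RNA this week, leaving time for a second attempt. Verify the plasmids, linearize downstream of each insert, and use a capped transcription kit matching each promoter. Work RNase-free, check for a clean band on a gel, and freeze aliquots at −80 °C.

Test the KChIPs separately, giving six groups: Kv4.2 alone, with each KChIP, with DPP6, and with DPP6 plus each KChIP. Try 1 ng of Kv4.2 and 2 to 3 ng of each partner in 50 nL. Inject fifteen oocytes per group, plus water controls, on Monday or Tuesday and keep them at 16 to 18 °C.

On Thursday, record in ND96, stepping from −100 mV to voltages between −80 and +40 mV. Measure peak current, decay, steady-state inactivation and paired-pulse recovery. Most KChIPs increase current, slow decay and speed recovery. DPP6 speeds decay and shifts gating negative. Together they should give a large transient current that recovers in tens of milliseconds. Trust kinetics over amplitude, and check your isoforms, since KChIP4a can suppress expression and fast inactivation.

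If currents are small, retry on Friday. If they exceed about 10 µA, inject less next time, because poor clamp distorts kinetics.

When you later combine the KChIPs, they will compete for the same sites, and equal RNA amounts may not give equal incorporation, even if each works well separately. If the mixture resembles just one, try increasing excesses of the other, using the same RNA stocks and oocyte batch.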